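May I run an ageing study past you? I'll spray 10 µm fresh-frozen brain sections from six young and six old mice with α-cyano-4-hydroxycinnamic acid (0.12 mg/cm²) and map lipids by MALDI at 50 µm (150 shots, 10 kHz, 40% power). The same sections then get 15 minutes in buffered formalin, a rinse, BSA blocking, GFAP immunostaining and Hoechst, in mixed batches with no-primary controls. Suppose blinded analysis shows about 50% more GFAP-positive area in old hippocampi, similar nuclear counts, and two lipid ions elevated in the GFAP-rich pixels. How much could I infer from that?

The first question is whether GFAP survives the preceding steps. Freezing, vacuum drying and acidic matrix solvent can denature proteins, while the laser can ablate tissue. However, GFAP forms robust, insoluble filaments, and the matrix absorbs much of the laser energy. Brief formalin fixation should mask little antigen. Damage would need to be strongly age-dependent to create a 50% difference, and similar nuclear counts argue against unequal tissue loss.

Background fluorescence could also inflate the area. The thin matrix coat should largely dissolve in buffered formalin and the rinse, while BSA and Hoechst should add little to the GFAP channel. Lipofuscin does increase with age, but old no-primary sections would reveal it.

Finally, a 50 µm pixel contains neuronal processes and myelin as well as astrocytes, and spraying can spread lipids slightly. That is enough to limit cellular attribution, so comparisons are best made within hippocampal layers.

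With clean controls, the results support increased GFAP immunoreactivity in old hippocampi, consistent with astrocyte reactivity or hypertrophy without a large change in total cellularity, and two lipid signals associated with GFAP-rich tissue. They do not establish astrocyte numbers, an astrocytic origin for the lipids, or causation. Identifying the ions by tandem mass spectrometry is the next step.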